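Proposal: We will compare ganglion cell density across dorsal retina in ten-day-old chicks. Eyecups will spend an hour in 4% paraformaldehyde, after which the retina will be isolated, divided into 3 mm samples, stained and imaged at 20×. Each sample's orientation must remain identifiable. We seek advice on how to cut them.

Review: Cutting just before measurement makes me ask whether the tissue will react, since provoked behaviour is easily mistaken for normal behaviour. Primary blood vessel cells, for instance, express added plasmids poorly, probably because they mount a defence against the DNA. In live chick retina, corners tend to launch spreading depression, a depolarising wave that suppresses light responses, so physiologists cut rounded pieces from areas that never folded.

Such a wave needs living cells with ion gradients to discharge, and yours will be fixed before the samples are cut. Use ordinary squares, notch one edge asymmetrically for orientation, and add relief slits wherever they help the tissue lie flat for counting.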